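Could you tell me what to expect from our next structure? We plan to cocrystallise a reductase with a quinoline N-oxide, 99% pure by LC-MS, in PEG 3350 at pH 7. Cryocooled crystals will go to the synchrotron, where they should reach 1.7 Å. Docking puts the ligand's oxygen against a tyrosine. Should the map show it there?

Your measurement delivers a lot of energy to a weak bond. Conditions meant only to reveal a delicate molecule can remake it, and the new form then gets taken for the original. Enzymologists meet this when the iron routinely added to an assay replaces a peroxide product with an isomer, probably by breaking its oxygen–oxygen bond.

For you, the counterparts are the X-rays and the N–O bond. If that bond rearranges, restraints will still give you a tidy N-oxide, and you could report a contact made by an atom that is really elsewhere.

Be ready for either of two positions. Even with pure stock and cold crystals, the oxygen can move from nitrogen to a neighbouring carbon, about 2.6 Å from where you expect it. Radiation is the probable cause, and the frequency is unknown. Fix the ring's orientation in an omit map, then see which atom carries the oxygen. Keep the N-oxide if it is nitrogen. If it is carbon, deposit that isomer, probably the 2-quinolone, and name both compounds in your paper.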